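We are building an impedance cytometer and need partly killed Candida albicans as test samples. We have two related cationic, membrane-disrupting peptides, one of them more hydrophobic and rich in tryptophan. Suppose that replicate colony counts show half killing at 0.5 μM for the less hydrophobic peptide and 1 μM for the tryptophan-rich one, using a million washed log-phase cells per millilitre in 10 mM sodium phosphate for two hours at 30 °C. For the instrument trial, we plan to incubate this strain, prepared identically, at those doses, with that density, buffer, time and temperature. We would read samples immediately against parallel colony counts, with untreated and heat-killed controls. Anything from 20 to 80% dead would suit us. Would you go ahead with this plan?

The doses come from colony counts under one set of conditions, so the question is whether anything that set those values changes in the instrument trial.

Cationic peptides often lose potency when salt or medium screens their attraction to the cell surface. That would matter if the cells were treated in a conductive running buffer, but treatment stays in 10 mM sodium phosphate. Killing also depends on the amount of peptide per cell, because cells soak up a share of a micromolar dose. A denser suspension for the cytometer could therefore be underdosed, but the density remains a million per millilitre. Strain, growth phase, washing, time and temperature are also unchanged.

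The tryptophan-rich peptide might be expected to be the stronger one, or to be lost more readily on tube walls. Neither thought justifies adjusting its dose. Greater hydrophobicity does not guarantee greater potency, and the measured 1 μM already includes whatever losses this preparation causes.

A steep dose response could turn a small difference between days into a sizeable change in survival. However, the midpoints rest on replicate counts, and the acceptable window extends thirty percentage points to either side. An occasional miss is possible, and the parallel counts would reveal it. Continued killing after the incubation could also separate the two measurements, but immediate reading alongside plating leaves little time for that.

The remaining doubt is whether a cell that cannot form a colony looks dead electrically. Peptide-treated cells may differ from heat-killed ones, and loss of viability need not coincide with a large change in membrane conductance. That is a real uncertainty about the instrument, but it is what the trial exists to measure. Untreated cells, heat-killed cells and colony counts already supply the comparisons needed to see it.

None of these possibilities undermines the sample preparation, and both peptides are very likely to give between 20 and 80% dead cells. The plan should go ahead as written, at 0.5 μM for the less hydrophobic peptide and 1 μM for the tryptophan-rich one.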